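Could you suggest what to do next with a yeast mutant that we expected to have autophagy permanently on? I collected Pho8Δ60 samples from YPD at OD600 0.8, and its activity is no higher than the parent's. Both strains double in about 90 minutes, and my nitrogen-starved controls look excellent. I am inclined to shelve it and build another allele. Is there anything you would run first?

Yes, repeat the measurement with division blocked. Your cells halve their activated reporter by growth every 90 minutes, which can bury real autophagy in background. Sharing a doubling time does not restore the lost difference, and starved controls look good partly because they barely divide.

Grow three log-phase cultures per strain at 30 °C, ideally in synthetic medium. Sample at OD600 0.3 and split them. Add freshly dissolved hydroxyurea to 200 mM in one portion, keep another growing without drug, and starve a third for four hours. Follow OD, and collect 15–20 OD units from the fed portions after four and eight hours.

Compare activity per milligram of protein between the arrested strains. A climbing mutant beside a steady parent indicates induction, but a climbing parent means the drug is interfering. Blot for phospho-Sch9 Thr737 to verify that TORC1 stays on, and test that any signal needs Atg17 but not Atg19.

Only one Atg13 allele underpins this approach. Still, a flat result after arrest would be much better grounds for shelving yours.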